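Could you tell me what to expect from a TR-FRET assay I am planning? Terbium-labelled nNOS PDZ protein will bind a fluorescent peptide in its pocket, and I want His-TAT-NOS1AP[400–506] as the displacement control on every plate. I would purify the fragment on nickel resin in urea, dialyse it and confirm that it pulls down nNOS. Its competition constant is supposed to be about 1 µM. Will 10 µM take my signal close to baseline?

Expect only weak displacement. This fragment from a denaturing protocol competes for the PDZ pocket about thirtyfold more weakly than native material, and reading the pocket by TR-FRET will not change that. With probe and nNOS well below their dissociation constant, the displaced fraction is roughly C/(C + Kc), where C is free fragment and Kc is its competition constant. At 10 µM, that predicts about a quarter displaced, against about 90% for native material.

Your pulldown could still look fine, because overall binding in a no-wash format is only about threefold weaker. The fragment's strong ExF anchor likely hides the poor performance of its C-terminal PDZ motif.

Lyse the cells with lysozyme and purify without denaturant, copying a working native protocol. Titrate the product against your probe, measure the probe's dissociation constant with the same nNOS batch, and fit Kc, expecting around 1 µM. Judge any urea preparation against that native batch on the same plate. Use native material as your control, and choose its dose from the displacement curve.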